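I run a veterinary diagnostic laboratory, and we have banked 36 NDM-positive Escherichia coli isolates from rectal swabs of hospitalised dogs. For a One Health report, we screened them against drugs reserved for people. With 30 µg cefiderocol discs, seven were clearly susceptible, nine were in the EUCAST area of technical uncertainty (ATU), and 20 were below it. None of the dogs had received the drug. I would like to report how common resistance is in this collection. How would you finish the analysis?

I would hold off on calling those 20 isolates resistant. Cefiderocol discs can overcall resistance in Enterobacterales that carry NDM, and a zone below the ATU is no guarantee. These bacteria often have minimum inhibitory concentrations (MICs) close to the cutoff, where modest effects of disc brand or iron in the agar can change the category. Checking just the nine borderline isolates could leave you announcing a reservoir of resistance that is largely an artefact.

With only 36 isolates, run broth microdilution on the whole set.

First, prepare twofold drug dilutions in iron-depleted, cation-adjusted Mueller-Hinton broth, with growth and quality controls. A validated commercial product will do, provided you have read EUCAST's warnings.

Second, add bacteria to a final 5 × 10⁵ CFU/mL, and leave the trays in air at 35 ± 1°C for 18 ± 2 hours.

Third, find the lowest concentration at which growth shrinks to a button under 1 mm or a faint haze, or use the kit's reading rule. Above 2 mg/L is resistant, subject to the latest table. Report that count over 36, stating the method and that you used human breakpoints.

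Fourth, compare the MICs with your three zone groups. Agreement is matching categories over all isolates and should be at least 90%, with your handling of the ATU stated. Major errors are false resistant calls over MIC-susceptible isolates and should be at most 3%. Very major errors are false susceptible calls over MIC-resistant isolates. Your numbers will make these estimates rough.

Finally, ask a reference laboratory to repeat several conflicting results, since kits are imperfect.

Evidence for this problem comes mainly from human Klebsiella, so its size in canine E. coli is uncertain. Some NDM-positive E. coli are truly resistant without any exposure to the drug, and your MICs will show how many you have.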